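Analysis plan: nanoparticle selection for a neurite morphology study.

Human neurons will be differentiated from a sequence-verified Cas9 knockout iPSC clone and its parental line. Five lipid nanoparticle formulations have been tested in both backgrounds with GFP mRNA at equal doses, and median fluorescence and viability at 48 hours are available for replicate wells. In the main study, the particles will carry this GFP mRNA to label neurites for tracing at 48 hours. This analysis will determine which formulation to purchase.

Formulations will be ranked by fluorescence. Brightness can misorder particles when it stands in for a different payload, such as Cas9 mRNA with a guide, and editing must then be compared directly. Here the knockout already exists, and the screen used the same transcript, cells and time point as the intended application. We will therefore average the well medians for each formulation, exclude those that harm viability, and select the brightest that labels both lines well. Cost will break ties within batch variation. No editing comparison is needed.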